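**Sorting epicardium against a myocardial reporter**

In larval zebrafish hearts carrying an epicardial reporter and a membrane-bound myocardial reporter, some ventricular epicardial cells show weak myocardial signal. Double positives appear both in cell sorting and in confocal images. The usual practice of discarding them as doublets or contamination therefore throws away part of the ventricular epicardium. What remains probably over-represents the outflow tract, by an unknown amount.

The two regions are not interchangeable. Losing tcf21 or wt1a reduces or abolishes ventricular epicardium while apparently sparing that of the outflow tract.

**Where the signal comes from**

The cause is not established. The epicardial cells may weakly express the myocardial transgene. Alternatively, labelled membrane from neighbouring myocardium may overlap them in images and travel with them through the sorter. A strict gate loses ventricular cells either way, but in the second case an inclusive gate could bring in myocardial RNA.

**What to do**

1. Set gates with non-fluorescent and single-colour hearts. Inspect the myocardial channel in all live singlets positive for the epicardial reporter.
2. Before excluding double positives, image intact hearts confocally at your sorting stage. Note whether epicardial cells carry the myocardial signal, and in which region.
3. If they do, including them in the epicardial gate is a workable way to retain them, though its yield and purity relative to a strict gate are not established. Define cardiomyocytes as positive for the myocardial reporter only.
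4. Compare the sample with sorted cardiomyocytes, using epicardial markers such as postnb, wt1a and aldh1a2, and sarcomeric markers such as ttn.2 and myh7. This detects only gross contamination.

If you have already used a strict gate on such hearts, describe the sample as only partly representing the ventricle and probably enriched for outflow tract.

**Where this applies**

The overlap occurs with tcf21:NLS-EGFP and myl7:mCherry-CAAX at 96 hours post fertilization. It rests on limited, qualitative observation, so judge the affected fraction from your own hearts. Whether it extends to nuclear or cytoplasmic myocardial reporters, other stages or other species is open, so check in those cases too.

**The decision**

Image before choosing the gate. If epicardial cells lack the myocardial signal and double-positive singlets are rare, gate strictly. If ventricular epicardial cells carry it and your question concerns the ventricle, keep the double positives and check for myocardial contamination.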